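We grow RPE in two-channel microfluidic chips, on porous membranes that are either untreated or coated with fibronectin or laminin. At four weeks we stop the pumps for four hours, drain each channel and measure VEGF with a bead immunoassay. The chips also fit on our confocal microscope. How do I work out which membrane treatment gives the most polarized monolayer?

Use the confocal. Your stopped chip resembles a static insert, where four-hour VEGF ratios can make polarized cells on coatings appear unpolarized and so flatter untreated membranes.

Fix the chips, stain BEST1 and nuclei, and collect side views. Verify that both cell surfaces resolve through the pigment, and section the membranes if they do not. Compute basolateral fluorescence per signal area over apical fluorescence per signal area, which exceeds one with correct polarity. Rank treatments on the average across donors. Evidence in chips is thin, so compare both readouts, using VEGF only as corroboration.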